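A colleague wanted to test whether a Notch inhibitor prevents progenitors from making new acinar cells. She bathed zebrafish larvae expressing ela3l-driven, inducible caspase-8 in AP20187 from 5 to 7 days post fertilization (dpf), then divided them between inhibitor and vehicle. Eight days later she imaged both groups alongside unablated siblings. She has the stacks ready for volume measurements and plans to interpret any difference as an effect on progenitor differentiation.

These stacks cannot support that interpretation, chiefly because ablation began too early. Acinar tissue multiplies quickly until about 7 dpf, however mature it looks. Treatment during that period leaves roughly a twentieth of the tissue, probably cells that had yet to activate ela3l, and this remnant soon divides. The inhibitor could change final volume simply by acting on those survivors.

She should repeat the experiment with 5 µM AP20187 at 7–9 dpf. Samples taken 0, 2, 4, 6 and 8 days after washout should each follow 48 hours of EdU. Completeness is best assessed on days 2–4 in the ablated vehicle group, using volume divided by age-matched unablated volume, nuclear counts, and ela3l and trypsin qPCR. Frequent EdU-positive acinar cells at that stage call for a later start, since a higher dose cannot reach cells that are not expressing the transgene.

She can then ask whether the inhibitor blocks the delayed rise on days 6–8. That rise probably comes from spared ptf1a-positive, ela3l-negative cells, but only permanent lineage tracing could establish it.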